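When a test is just strong enough for its best responder, a difference of degree can pass for a difference of kind. Whatever falls short of the threshold reads as zero, however close it came.

Immunologists meet this with the protein LRRK2. An antibody stain reveals it in human immune cells, yet normal mouse cells can look just like cells whose gene has been deleted. The mice do make the protein, probably too little for that stain. Animals carrying extra copies of the gene give a clear signal.

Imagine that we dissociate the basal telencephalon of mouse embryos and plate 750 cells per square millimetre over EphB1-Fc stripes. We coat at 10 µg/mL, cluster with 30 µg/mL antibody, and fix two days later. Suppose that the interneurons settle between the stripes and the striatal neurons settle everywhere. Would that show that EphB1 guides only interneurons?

The interneurons, like the human cells, assure us that the reagent works. The striatal neurons, like the mouse cells, might merely fall below what this version of the test can reveal. We would be announcing one response where there are two. The resemblance is in the logic, though, and the remedy differs. The immunologist puts more protein inside the cells, whereas we can leave ours alone and put more on the glass.

In this system, halting striatal neurons is known to demand more EphB1 than turning interneurons away. So before calling them unresponsive, go fivefold higher, to 50 µg/mL with 80 µg/mL antibody. Run the original dose beside it, with matched Fc-only stripes for both. Expect most striatal neurons to lie on the concentrated stripes, which the interneurons will still avoid.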